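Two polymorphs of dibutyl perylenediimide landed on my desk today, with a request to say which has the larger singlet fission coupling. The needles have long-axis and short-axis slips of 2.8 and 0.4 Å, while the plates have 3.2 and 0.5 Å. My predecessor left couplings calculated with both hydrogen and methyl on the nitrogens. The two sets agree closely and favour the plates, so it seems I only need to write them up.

What does that agreement actually test? With these slips, butyl hydrogens beyond the first carbon may sit above the partner's π core, and both small caps delete them. The couplings could share an error of up to about twofold, with a different sign in each polymorph. The needles might still win.

I will inspect the untrimmed dimers and rebuild the models through every contacting atom, keeping ethyl as my minimum. Chain orientations, slips and spacing must match the crystals.

Then I will redo the coupling for bright and dark excitons, mixing both charge-transfer configurations into the initial singlet and separately into the final triplet pair. With Hamiltonian elements H and overlap S, I need V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

Since the case for ethyl rests on sparse computational evidence, I will also run full butyl for each polymorph at the same affordable level, and extend the cap if the values differ. Unless the gap between polymorphs clearly exceeds the leftover error, my report will call their order unresolved.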